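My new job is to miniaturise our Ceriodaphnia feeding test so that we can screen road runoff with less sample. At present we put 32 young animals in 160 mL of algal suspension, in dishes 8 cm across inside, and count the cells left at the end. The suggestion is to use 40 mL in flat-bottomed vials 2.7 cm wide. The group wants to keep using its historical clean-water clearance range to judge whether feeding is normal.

I need to check the proportions of the water first. Daphnia and Moina swim more slowly and clear less when it is deep relative to its width, probably because they climb and rest more. If Ceriodaphnia do likewise, healthy animals in vials could look inhibited. This species and these small volumes lie outside the evidence, so I must measure the effect.

1. I calculate r, water depth divided by internal diameter. The dishes fill to 3.2 cm, giving 0.4. The vials would fill to 7.0 cm, giving about 2.6.

2. I preserve the old ratio, which is my most important choice. Using D = (4V/(πr))^(1/3) and h = rD, 40 mL needs a cup 5.0 cm wide filled to 2.0 cm. I will ask for those in place of the vials.

3. Matching ratios is only an inference, and absolute depth still falls. I will therefore also run both volumes at r = 0.9, using diameters of 6.1 and 3.8 cm, and test for an interaction between volume and ratio.

4. I will prepare six grazed and six animal-free vessels per geometry in clean medium. Body size, starting algae, temperature, lighting and intermittent mixing will match. Eight animals in 40 mL preserves our stocking density.

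5. I will calculate clearance as V × ln(Cc/Cg)/(Nt), where V is volume, Cc and Cg are final control and grazed cell densities, N is animal number and t is duration.

6. I will run old dishes and new cups side by side before screening any runoff. If they differ meaningfully, the cups need their own reference range.

7. I will confirm that oxygen and control densities agree across shapes, although agreement cannot show that grazing is unchanged. To examine behaviour, I can film from two perpendicular directions and divide total distance by total time, including rests. Speed may help explain a gap, but I will not use it to correct clearance.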